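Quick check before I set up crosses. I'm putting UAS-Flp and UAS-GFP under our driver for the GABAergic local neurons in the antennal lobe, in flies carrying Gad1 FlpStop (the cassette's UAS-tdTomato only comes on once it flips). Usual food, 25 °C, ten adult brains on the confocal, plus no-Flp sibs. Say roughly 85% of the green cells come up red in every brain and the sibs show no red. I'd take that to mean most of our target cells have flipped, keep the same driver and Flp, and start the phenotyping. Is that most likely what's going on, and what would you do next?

What does a red cell tell me? It needs both Gal4 and an inverted cassette. Could tdTomato be leaking from unflipped copies? The no-Flp sibs argue against that, provided they carry the driver. Could GFP be bleeding into the red channel? Green sibs with no red settle that too, as do the green-only cells in the experimental brains.

What else might Flp do? It acts on any compatible FRT site, so a stray FRT in another transgene could matter. Nothing you describe points to one. Could the cassette flip back and leave old red protein behind? FlpStop is built to lock after inversion, so I don't expect that.

Do the extra UAS constructs compete for Gal4? They can, but that would weaken Flp or dim the reporter. I would then undercount flipped cells. Could flipping kill neurons and distort the fraction? Losing red cells would also push the figure down. A steady 85% across ten brains is hard to explain as an artifact.

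Does red mean the cell has stopped making GABA? Not by itself. It reports at least one flipped copy. A wild-type homolog would keep supplying Gad1, and a homozygous cassette could flip on only one chromosome. Enzyme made before the flip can also linger. These points bear on how strong the phenotype will be, but they leave your count intact.

So yes, I think it very likely that most of your target cells have flipped. I would keep the driver and Flp and start phenotyping, with the no-Flp sibs as controls. I would set up the crosses so the cassette sits over a Gad1 null or deficiency, making one flip sufficient. I would also stain one batch for GABA at the age you test, so that a weak phenotype can be interpreted.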